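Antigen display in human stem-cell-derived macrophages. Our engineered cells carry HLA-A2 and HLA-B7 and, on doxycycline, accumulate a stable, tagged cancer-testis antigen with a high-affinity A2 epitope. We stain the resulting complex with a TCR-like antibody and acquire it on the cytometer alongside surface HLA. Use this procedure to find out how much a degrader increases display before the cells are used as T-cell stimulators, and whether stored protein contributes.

Treat total A2 as an outcome. Class I molecules need suitable peptides to exit the endoplasmic reticulum efficiently and remain stable. Because these peptides appear to be limiting, rapid destruction of one abundant protein can increase the amount of its presenting allotype.

1. Prepare tagged, untagged and parental cells, each with degrader and vehicle. Parental cells reveal antigen-independent effects. Untagged antigen should change in neither abundance nor presentation.
2. Harvest at 0.5, 1, 2, 4, 8 and 24 hours. Display can peak around two hours and decline as the pool empties, so an overnight reading may underestimate it.
3. Measure antigen, complex, total A2 and total B7. Confirm that B7 does not bind the epitope, since it is the negative control. Use allotype-specific antibodies, because a pan-class I stain merges the two.
4. Subtract the fluorescence of stained parental cells from the complex signal to remove background. Calculate the degrader-dependent percentage as 100 × (1 − untreated/treated).
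5. Report each allotype total separately. Do not express the complex relative to A2, because this divides the apparent induction by whatever fold increase A2 undergoes.
6. Interpret the controls together. A2 rising with flat B7, only in cells with degradable antigen, supports increased peptide supply. An increase in parental cells indicates an antigen-independent drug effect. If both rise only in expressing cells, consider further epitopes or consequences of target loss.
7. To isolate stored protein, withdraw doxycycline, confirm that the transcript has fallen, and add degrader. Compare with cells given doxycycline and degrader together, where the antigen is newly made.

A rise in total allotype has been shown only in one mouse macrophage line with a strong model epitope, and peptide limitation is an inference. Establish the size in each line. Scarce antigen, weak binding or an already saturating peptide supply may leave totals flat.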